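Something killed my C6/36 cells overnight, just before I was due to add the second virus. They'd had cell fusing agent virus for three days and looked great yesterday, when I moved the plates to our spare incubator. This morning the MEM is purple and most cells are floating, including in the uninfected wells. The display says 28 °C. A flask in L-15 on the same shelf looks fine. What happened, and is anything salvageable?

The spare incubator almost certainly isn't supplying CO2. Bicarbonate-buffered MEM turns purple and lethally alkaline without it, whereas L-15 is designed for air. Check the CO2 setting, cylinder and line.

- Restart the experiment, because pH stress would confound the superinfection result even if cells recover.
- If these are your only cells, pellet the uninfected floaters at 200 g for five minutes and check with trypan blue. Return survivors to fresh medium in the original incubator, and refeed anything attached. Thaw a vial if they haven't recovered within three days.

Before reusing the spare, leave a dish of MEM in it overnight at 5% CO2 and confirm it stays red. If it has no gas supply, adapt the cells to L-15 first.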